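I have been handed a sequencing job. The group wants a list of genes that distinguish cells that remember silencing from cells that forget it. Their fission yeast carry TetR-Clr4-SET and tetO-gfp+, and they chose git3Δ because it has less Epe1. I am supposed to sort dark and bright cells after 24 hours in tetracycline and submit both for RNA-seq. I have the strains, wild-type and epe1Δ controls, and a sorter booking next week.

The gene list depends on dark meaning "remembered" and bright meaning "forgot." Both labels assume proper silencing at the start. That holds for epe1Δ, but git3Δ appears to weaken this reporter's silencing before tetracycline, so bright cells may never have been off. The evidence is thin and the cause unknown, so I need to measure it in our strains.

1. Before using the sorter, I will run cytometry without tetracycline. I will fix the off gate at the 99th percentile of GFP-negative cells and compare whole distributions with silenced wild-type and unsilenced controls.

2. If baselines match, I can calculate retention as final off fraction over initial off fraction. I will compare by doublings as well as hours, since slow division flatters persistence.

3. If git3Δ is shifted, I will report an initial silencing defect with inheritance unresolved, and I will not submit late dark cells as a memory population. The ratio cannot rescue that label. It leaves starting chromatin unequal and gets noisy when off cells are scarce. Nor would the defect prove memory absent.

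4. If there is a distinct off peak, I can sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. Any findings would describe that subset alone.

5. I will test Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. There git3Δ should increase silencing, though less than epe1Δ. That would show spreading without establishing inheritance.

6. If Epe1 is responsible, epe1Δ git3Δ should resemble epe1Δ at the boundary, and activating Pka1 with cgs1Δ should raise Epe1 and reduce spreading in git3Δ. I need protein measurements, because the regulation is translational and RNA-seq would miss it.

These safeguards are reasoned rather than validated. I will tell the group today that sequencing waits on the baseline.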